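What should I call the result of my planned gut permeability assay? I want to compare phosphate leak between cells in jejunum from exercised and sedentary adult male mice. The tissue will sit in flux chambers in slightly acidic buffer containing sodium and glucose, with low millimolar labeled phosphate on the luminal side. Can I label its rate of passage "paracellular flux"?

Not yet. Around 2 mM at pH 6, this tissue's absorptive flux tops its reverse flux and exaggerates the leak. The two come together at 70 mM, which is the better default.

To keep your concentration, clamp paired pieces at 0 mV and load phosphate and label on opposite sides. If the rates match, write "mostly passive." If absorption leads, a carrier is the prime suspect, so try removing sodium. If they then match, report reverse flux per area over donor concentration as passive permeability. If they still differ, write "total permeability."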